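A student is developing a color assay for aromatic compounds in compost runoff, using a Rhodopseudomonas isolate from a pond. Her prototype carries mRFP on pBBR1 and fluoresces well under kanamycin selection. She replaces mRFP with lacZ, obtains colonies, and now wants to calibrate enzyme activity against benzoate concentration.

**Does the prototype validate her selection?**

No. In R. palustris CGA009, kanamycin maintains pBBR1-mRFP, yet growing cultures can mostly lack plasmid with lacZ cargo or an RSF1010 origin.

**Which antibiotic should she choose?**

Gentamicin is CGA009's default, but her isolate needs its own comparison. She should favor whichever stops wild type quickly and leaves no survivors after ten days on antibiotic-free plates.

**What must precede calibration?**

She should run qPCR on mid-exponential total DNA from the actual lacZ strain, dividing marker copies by single-copy chromosomal gene copies. Below one, she should change markers.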